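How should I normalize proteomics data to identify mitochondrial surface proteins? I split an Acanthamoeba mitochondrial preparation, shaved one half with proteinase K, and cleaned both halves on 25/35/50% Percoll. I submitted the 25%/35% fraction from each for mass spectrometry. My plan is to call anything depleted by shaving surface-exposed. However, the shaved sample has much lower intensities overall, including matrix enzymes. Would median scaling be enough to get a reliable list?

Check which fraction held your mitochondria before scaling anything. Shaved mitochondria can drop intact to 35%/50%, probably because they lose attached membranes that kept them afloat. You may have compared the control's main band with leftovers and released contaminants. That would explain the weak matrix signal, and normalization cannot repair it.

Repeat the paired gradients, digesting for 10 minutes at room temperature at a dose that preserves intermembrane-space proteins. Chill, stop with 0.5 mM PMSF, and wash before loading. Afterward, draw about 2 mL from both interfaces of each tube. Dilute each fraction with 12 mL of isotonic buffer and pellet for 10 minutes at 15,000 g.

Locate the mitochondria with a matrix marker, because this shift is not known to hold for every strain. Check contaminants and protease protection too. Then compare the main bands, probably treated 35%/50% against control 25%/35%, scaling to protected matrix proteins.

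Even then, depletion only identifies candidates. Proteins on the departing foreign membranes will also decrease, so confirm mitochondrial localization independently.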